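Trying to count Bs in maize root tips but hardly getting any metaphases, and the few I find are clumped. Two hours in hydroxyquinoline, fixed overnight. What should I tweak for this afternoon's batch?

My best bet is that the roots aren't dividing fast enough, with too short a pretreatment adding to the clumping. Today, take only vigorous, white roots about 1 to 3 cm long from seedlings kept warm and moist at 28 to 30 °C, and extend the hydroxyquinoline to three hours.

- Put freshly cut 1 cm tips into plenty of fresh 2 mM hydroxyquinoline at about 18 °C in the dark, in a shallow dish for aeration. If you have cycloheximide, adding about 10 to 20 mg/L helps shorten the chromosomes.
- If you have a nitrous oxide chamber, use that instead, at about 10 atmospheres for two to three hours. It gives excellent maize spreads. Otherwise, try a few roots in 0.05% colchicine for two to three hours.
- Fix in freshly mixed 3:1 ethanol and acetic acid. Overnight is fine, but an hour will do for a test squash today.
- Rinse, soften in 1 M HCl at 60 °C for eight to ten minutes, rinse again, and stain with acetic orcein or Feulgen.
- Remove the cap and use only the next 1 to 2 mm of opaque meristem. Tease it apart in 45% acetic acid, tap the coverslip to disperse the cells, then press hard without sliding.

While those pretreat, resquash a few of yesterday's tips. Nearly all interphase nuclei means poor growth, and long cells mean you sampled too far back. Frequent anaphases mean the arrest failed, so replace the solution. Long, tangled chromosomes need more pretreatment, while short ones trapped in piles of cells need more softening.

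If they still clump, digest rinsed, fixed tips in 2% cellulase and 1% pectolyase at 37 °C for about 45 minutes and make dropped spreads. Count at least five intact cells per plant, looking for small, nearly telocentric extras beyond the twenty As, and keep each seedling labelled and growing so you can sample it again.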